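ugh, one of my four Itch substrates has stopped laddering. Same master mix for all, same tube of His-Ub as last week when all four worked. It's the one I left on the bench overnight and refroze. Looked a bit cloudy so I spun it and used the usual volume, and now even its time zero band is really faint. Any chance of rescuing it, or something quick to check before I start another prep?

That tube is probably not worth rescuing. The protein most likely aggregated during the night out and the refreeze, and you pelleted most of it when you spun it. That explains the cloudiness and the faint time zero band, and with so little going in, any ladder may be too weak to see. The other three substrates show that your master mix is fine.

If you have an aliquot that stayed frozen, use that. Otherwise, one Coomassie gel will tell you whether anything is salvageable. Run the supernatant, the pellet in sample buffer if you kept it, and some BSA standards, say 0.1, 0.3 and 1 µg. Full-length protein in the pellet confirms precipitation. Smaller bands or a smear mean it has been proteolysed, in which case bin it.

If a reasonable full-length band remains in the supernatant, estimate its concentration from the gel and try one reaction with the original amount of protein, alongside a good substrate and a no-ATP control. If that takes more than about a fifth of the reaction volume, exchange it into reaction buffer first so you don't carry in too much salt or glycerol. A restored ladder makes it usable for pilots, but I wouldn't compare its rate with the other three, since what stayed soluble may be partly damaged. Refolding the pellet is usually more work than making it again.

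I'd start an overnight culture today regardless, so the check costs you no time. Snap freeze the new prep in single-use aliquots with about 10% glycerol and keep them at −80 °C, so the next tube left on the bench only costs you one experiment.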